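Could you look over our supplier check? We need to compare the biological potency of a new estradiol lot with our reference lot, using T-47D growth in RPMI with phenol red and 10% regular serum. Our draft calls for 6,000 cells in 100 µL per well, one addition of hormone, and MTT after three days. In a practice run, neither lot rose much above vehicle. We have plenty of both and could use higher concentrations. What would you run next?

Change how you feed the cells before raising the concentrations. Breast cancer cells condition their medium with factors that promote growth and dampen estradiol stimulation, so two good lots can both look weak. Saturation is unlikely, since 10% serum supplies only about 7 pM estradiol and phenol red contributes little. More hormone leaves the secreted factors in place.

1. Seed about 1,000 cells in 100 µL and let them attach overnight.
2. Dilute each lot to its final concentrations in fresh, warm medium, keeping the solvent constant.
3. Empty a few wells at a time, and immediately run 100 µL of treatment medium down each wall.
4. Repeat that complete exchange every 24 hours, including for vehicle wells.
5. Calculate (treated − blank)/(vehicle − blank), and confirm it with cell counts.

This approach rests on one laboratory's work, mostly in 12-well plates. First pilot the reference lot with and without daily changes, at two densities and two time points. Compare the lots under conditions that sustain stimulation while cells remain subconfluent.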